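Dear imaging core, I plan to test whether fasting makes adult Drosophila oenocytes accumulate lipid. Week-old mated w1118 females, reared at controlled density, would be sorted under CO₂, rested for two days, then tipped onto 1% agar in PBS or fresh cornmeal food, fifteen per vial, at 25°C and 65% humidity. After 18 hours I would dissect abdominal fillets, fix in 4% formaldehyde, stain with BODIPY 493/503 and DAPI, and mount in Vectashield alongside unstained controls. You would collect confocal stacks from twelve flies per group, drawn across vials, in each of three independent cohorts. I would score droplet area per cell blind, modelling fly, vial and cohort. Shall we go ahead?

Let's start with whether the two groups differ in food and little else. Carbon dioxide disturbs feeding and metabolism, but the flies get two days to recover and are then tipped without further anaesthesia. Dehydration could masquerade as fasting, but moist agar at 65% humidity makes that unlikely. PBS adds some salt, although it is roughly isotonic and the exposure is short. Eighteen hours should be enough to mobilise fat body stores while leaving nearly all mated females alive, so we are unlikely to be selecting hardy survivors.

Next we ask whether the droplets will reach the microscope intact. Formaldehyde fixes the surrounding protein without extracting neutral lipid, and there is no alcohol or solvent clearing step. Glycerol-based mountants can alter droplets or raise background during long storage, but ordinary handling applied to both groups is unlikely to create a fasting effect.

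Could we be measuring the wrong signal? Adult oenocytes contain pigment and lie against autofluorescent cuticle, and the unstained controls will show how much of that enters the BODIPY channel. The neighbouring fat body is a more serious candidate, because its bright droplets could swamp the oenocytes in a widefield image. However, confocal stacks let us separate the tissues in depth, and the oenocytes form recognisable segmental ribbons, with DAPI helping us place the cells. A genetic marker is therefore not essential.

Finally, fasting might shrink the cells, which would inflate lipid expressed as a fraction of cell area. We are scoring droplet area per cell, so shrinkage alone should not produce an apparent gain.

None of these risks looks large enough to justify altering the design. I am fairly confident that it will give an interpretable test of whether fasting increases oenocyte lipid, so we should go ahead as planned.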